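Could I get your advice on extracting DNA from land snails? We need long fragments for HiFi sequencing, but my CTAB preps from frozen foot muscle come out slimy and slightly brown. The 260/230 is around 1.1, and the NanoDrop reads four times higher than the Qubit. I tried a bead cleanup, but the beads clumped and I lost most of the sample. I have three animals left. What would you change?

Your DNA is most likely coming down with mucus polysaccharides and pigment, with RNA perhaps inflating the NanoDrop reading. I'd add a selective CTAB precipitation, testing it on leftover prep or part of one animal first.

1. Scrape off mucus, trim away pigmented skin and grind 30 to 50 mg of inner foot in liquid nitrogen. Overloading makes the slime worse.
2. Lyse for an hour at 55 °C in 2 mL of 2% CTAB buffer with 1.4 M NaCl, 2% PVP, 1% mercaptoethanol and 0.2 mg/mL proteinase K. Follow with RNase A.
3. Extract twice with chloroform:isoamyl alcohol, using wide-bore tips and avoiding the interface.
4. Add two volumes of salt-free 1% CTAB, 50 mM Tris and 10 mM EDTA. Leave for an hour at room temperature, then spin. DNA pellets while neutral polysaccharides stay dissolved.
5. Redissolve in 1.2 M NaCl, add two volumes of ethanol and spool. Wash in 70% ethanol and dissolve overnight in low-EDTA TE.

Keep all supernatants until you've confirmed recovery. Aim for a 260/230 above 1.8, NanoDrop within 1.5 times Qubit and most fragments above 30 kb.

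Acidic mucus can survive this, so if an aliquot still clumps beads, try a Qiagen Genomic-tip. If you recover only nanograms of clean DNA, ask about PacBio's amplified low-input libraries.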